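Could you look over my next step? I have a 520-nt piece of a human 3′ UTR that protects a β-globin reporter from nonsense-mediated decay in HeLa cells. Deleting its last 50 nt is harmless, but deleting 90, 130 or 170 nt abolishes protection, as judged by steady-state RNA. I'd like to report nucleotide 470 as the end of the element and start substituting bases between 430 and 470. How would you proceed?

Hold off on the substitutions. You know that the last 50 nt are dispensable, but you haven't shown that 430–470 is required. Your three inactive constructs might all retain part of an unnecessary structure that interferes with the real core.

First, model the fold and find any domain overlapping or near positions 350–470. Delete it completely, using three or four endpoints spaced 5–10 nt apart just upstream of where it begins. Also remove the next domain. If the model is unconvincing, walk inward from 350 in 20–25 nt steps.

Express protection as (deletion − no insert)/(full piece − no insert), and judge it against your controls' variability. Report the end of the shortest construct that repeatedly protects, regardless of failures in between. Rebounds are sparsely documented and their mechanism is unproven, so you may see none. In that case, 470 stands.

Next, map the 5′ side and test both trims together. UPF1 knockdown should raise the unprotected reporter while leaving the protected fragment's reporter unchanged. Then make your substitutions inside that fragment.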